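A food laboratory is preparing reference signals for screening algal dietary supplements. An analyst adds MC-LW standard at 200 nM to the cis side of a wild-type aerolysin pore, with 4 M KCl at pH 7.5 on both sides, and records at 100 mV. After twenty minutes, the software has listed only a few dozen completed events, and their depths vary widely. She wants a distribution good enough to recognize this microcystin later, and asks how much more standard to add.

The telling detail is 200 nM MC-LW, which is eight times the working concentration for this hydrophobic congener in this pore.

**1. Why is more standard unlikely to help?**

Aerolysin captures microcystins efficiently, and MC-LW leaves slowly at 100 mV. An occupied pore completes few events. Excess analyte also creates two-level blockades that often stay stuck, so their average depths make a poor reference. MC-LW can do this even at 50 nM.

**2. What should the analyst change?**

She should look for steps and lasting blocks in the raw current, then start again with no more than 25 nM MC-LW at about 160 mV. MC-LY needs the same treatment, while MC-LR can be used at 50 nM. All her references must share one voltage.

**3. How will she know that the conditions are suitable?**

Each blockade should have one level and end at the open baseline. These concentrations rest on limited evidence, so she should dilute further if steps persist. Once events are clean, fewer than one per second is acceptable, and she can record until she has over 500.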